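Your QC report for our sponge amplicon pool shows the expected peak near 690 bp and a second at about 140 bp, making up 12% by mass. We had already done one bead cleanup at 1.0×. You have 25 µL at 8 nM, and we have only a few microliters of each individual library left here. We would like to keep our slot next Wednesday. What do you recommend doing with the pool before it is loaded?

I recommend that we do another bead cleanup on the pool here, at 0.7×, which should leave time to keep Wednesday's slot. The 140 bp peak is almost certainly adapter or primer dimer. At 12% by mass it represents about 40% of the molecules, and because short fragments cluster preferentially, it could take over half your reads.

We would bring the pool to 50 µL for accurate pipetting, add 35 µL of beads, wash twice with fresh 80% ethanol and elute in 20 µL of 10 mM Tris. Typical recovery of 60 to 80% would leave roughly 4 to 8 nM, which is enough to load. Your amplicons are similar in length, so the balance between samples should barely change.

We would then repeat the trace and quantify by qPCR, aiming for dimer below about 0.5% by mass. If more remains, we can do a second pass, provided the pool will stay above about 2 nM. Gel purification is the fallback, as it usually loses more material.

Keep your remaining libraries frozen as insurance. If recovery is poor, you could pool 1 µL of each for cleanup and, if needed, four to six cycles of reamplification. Please confirm as soon as you can, so that we can have the new QC by Monday.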